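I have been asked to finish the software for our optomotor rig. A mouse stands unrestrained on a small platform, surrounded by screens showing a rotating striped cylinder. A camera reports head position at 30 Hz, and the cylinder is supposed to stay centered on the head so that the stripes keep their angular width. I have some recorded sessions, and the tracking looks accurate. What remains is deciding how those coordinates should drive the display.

My instinct is to minimize lag, but what would the mouse see? Every shift swells the stripes on one side, like something approaching. If it flinches, my code shifts the cylinder again, and it flinches again. Accurate tracking would not prevent that loop.

So I will make the center slow on purpose, using the mean of the last 20 head positions, about 0.7 seconds, with the buffer prefilled with the first valid position. Stripe rotation and the head angles I score will bypass this average. A One Euro filter or dead zone would let the big jumps through, so both are out.

My recordings cannot flinch, which means I need live mice for tuning. I will log head and center, look for jerks that follow shifts and trigger more, and lengthen the window until those bouts stop. Then I will freeze it for all groups. The evidence for this loop is only qualitative, so my logs outrank the starting number.

I can afford the lag. Trailing by 10 mm with screens 250 mm away briefly changes spatial frequency by about 4%.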